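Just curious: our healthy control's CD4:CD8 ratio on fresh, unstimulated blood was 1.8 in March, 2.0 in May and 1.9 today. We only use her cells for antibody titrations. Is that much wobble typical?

Yes, that's typical, and actually very steady. Your values sit within about 5% of their average of 1.9, which ordinary staining, gating and day-to-day biological variation easily explain. For example, with CD4 cells at 60% of T cells, CD8 cells only need to move from 33% to 30% to take the ratio from 1.8 to 2.0.

All three results are comfortably within the usual adult range of roughly 1 to 3. Titrations depend on the separation between positive and negative populations, which this wobble won't affect, so carry on using her cells.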